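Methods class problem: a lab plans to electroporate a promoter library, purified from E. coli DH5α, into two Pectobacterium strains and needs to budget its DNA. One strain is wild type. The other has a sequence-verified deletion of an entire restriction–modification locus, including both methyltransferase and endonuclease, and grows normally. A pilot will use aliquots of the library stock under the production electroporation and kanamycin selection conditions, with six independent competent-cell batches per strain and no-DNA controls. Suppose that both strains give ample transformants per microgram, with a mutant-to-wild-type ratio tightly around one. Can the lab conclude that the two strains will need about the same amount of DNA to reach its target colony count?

I need the DNA required to reach a colony target, which is the target divided by transformants per microgram. The pilot measures that yield in each strain, so I am looking for a reason it might fail to carry over to production.

My first hesitation is that I might have expected the deletion to help. DNA from DH5α would generally lack the protective methylation of a Pectobacterium system, so the wild type could cut it. A ratio near one might mean that the plasmids lack the recognition site, that the system is poorly expressed, or that another barrier dominates in both strains. I can't distinguish those, but the budget doesn't depend on which is true. Whatever restriction occurs is already included in the measured yield.

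Could the test DNA be unrepresentative? An empty vector or a preparation passaged through Pectobacterium might be, but these are aliquots of the library itself, with the same sequences, methylation and purity. A few promoter inserts could carry restriction sites and be lost selectively in the wild type, though that concerns library composition, and I am being asked about total colonies.

Could the agreement be accidental or spurious? Competence varies between preparations, but six independent batches per strain with a tight ratio make a lucky match implausible. The no-DNA controls would expose kanamycin-resistant background, and ample colonies keep counting error small. A sick mutant might offset a gain from losing restriction, but it grows normally, and even that cancellation would recur in production. Yield can also vary with pulse settings, DNA load and selection, but the pilot uses the production conditions.

I see little risk in the inference. The lab can conclude that the two strains need about the same amount of this library DNA, and budget from the measured yield as usual.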